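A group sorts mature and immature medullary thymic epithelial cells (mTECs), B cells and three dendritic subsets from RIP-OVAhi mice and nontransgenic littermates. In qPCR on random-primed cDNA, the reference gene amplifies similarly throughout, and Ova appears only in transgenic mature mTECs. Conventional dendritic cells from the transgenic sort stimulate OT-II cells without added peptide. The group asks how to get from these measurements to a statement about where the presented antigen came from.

Most people would normalize Ova to the reference gene, call the dendritic cells negative and conclude that they acquired the antigen. Following how the signal arises shows that this is right.

Let a population contain S sense and A antisense transcripts. Random primers copy both, so its signal is roughly proportional to S+A. A positive result therefore leaves S uncertain. That matters in RIP-mOVA thymus, where multiple antigen-presenting subsets, including dendritic cells, amplify, possibly because of antisense RNA.

Here the group has surveyed its own line, and only mature mTECs amplify. Since neither S nor A can be negative, an undetectable sum means undetectable S. Separating the strands would add little, and the ordinary analysis can proceed.

1. Confirm that nontransgenic and no-RT wells are clean. The similar reference signals already argue against failed cDNA synthesis in the negative populations.
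2. Product approximately doubles each cycle, so starting quantity is proportional to 2^(−Ct). Correct for input with ΔCt = Ct(Ova) − Ct(reference).
3. Subtract the mature mTEC ΔCt to obtain ΔΔCt. Relative expression is then 2^(−ΔΔCt), with mature mTECs equal to one.
4. A well that never amplifies has no Ct. Dilute mature mTEC cDNA to establish efficiency and the detection limit, and report negative populations as below that limit.
5. Compare OT-II stimulation with that produced by littermate dendritic cells, and check sort purity as usual, so that the response can be assigned to antigen on dendritic cells.
6. Combine the measurements. Cells that present ovalbumin without detectable transcript are inferred to have acquired it.

The group can report acquisition, with mature mTECs as the only source detected among the thymic populations surveyed. Because this line secretes its antigen, the result does not establish transfer by cell contact or exclude ovalbumin arriving from outside the thymus.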